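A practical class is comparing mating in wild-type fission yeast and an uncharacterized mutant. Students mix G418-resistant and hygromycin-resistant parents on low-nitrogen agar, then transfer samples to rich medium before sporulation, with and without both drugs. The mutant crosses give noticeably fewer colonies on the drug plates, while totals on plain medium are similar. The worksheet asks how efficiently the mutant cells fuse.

Reporting the colony ratio as fusion efficiency would count every zygote that failed to grow as a pair that never fused.

Suppose a sample contains N pairs, a fraction a fuse, and a fraction b of those establish colonies. The expected count is C = Nab. Halving either a or b halves C, so additional plates cannot distinguish the two.

Normalize C to total colonies, allowing for dilution. With equal pairing, the mutant-to-control ratio becomes

R = (a_mutant/a_control) × (b_mutant/b_control).

Solving this requires observing a directly. Put a cytoplasmic fluorescent protein in one parent and find the fraction of roughly 100 pairs in which it reaches the partner. Report F = a_mutant/a_control as fusion efficiency. The remainder, R/F, estimates outgrowth.

That remainder can explain an entire deficit. In Cryptococcus deneoformans, which often joins its nuclei early, KAR5 loss from just one parent reduces colonies three- to fourfold without impairing cell fusion, even though the species can form dikaryons. For the class mutant, the cause remains open until students examine nuclei and follow zygotes.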